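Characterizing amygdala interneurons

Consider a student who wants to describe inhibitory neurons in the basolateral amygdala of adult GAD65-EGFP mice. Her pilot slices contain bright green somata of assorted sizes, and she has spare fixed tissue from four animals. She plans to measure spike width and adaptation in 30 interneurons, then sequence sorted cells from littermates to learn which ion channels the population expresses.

Validate the reporter in the amygdala with an excitatory marker, and identify every cell by evidence other than its color. The line mainly labels interneurons in cortex and hippocampus, yet around a third of its green basolateral amygdala cells seem to be principal neurons. Accepting them all exaggerates the yield and draws average properties toward excitatory values.

The student should begin by staining tissue from all four animals for CaMKII and interneuron markers, ideally adding in situ hybridization for Slc17a7 and Gad1. A purely inhibitory panel would conceal the problem by leaving principal neurons as apparently untyped interneurons. She then calculates

p = green cells positive for the excitatory marker / green cells examined.

Obtaining N interneurons requires at least N/(1 − p) green cells. Before her staining is ready, she can plan on 1.5N, or 45 recordings.

Every patched neuron must be filled. Pyramidal-like dendrites crowded with spines, together with CaMKII staining, mark a principal neuron. Sparsely spiny dendrites and VGAT-positive boutons mark an interneuron. A large soma warrants suspicion, but neither size nor firing is decisive, as CCK basket cells are also big and fairly broad-spiking. Confirmed interneurons, principal neurons and unresolved cells are reported as three groups.

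For sequencing, she should allow for about a third of the cells being glutamatergic, subject to dissociation and gating. Slc17a7 distinguishes them from cells expressing Gad1, Gad2 and Slc32a1. They fluoresce in their own right, so they cannot be dismissed as carryover or removed by cleaner sorting.

Lastly, she should compare each excitatory fraction with her histology, suspecting biased sampling or faulty classification if it approaches zero, and test whether including unresolved cells alters her conclusions.

The expected fraction rests on sparse evidence from one antibody, and the cause is unknown. Her own estimate should supersede it, and other lines and regions require their own checks.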